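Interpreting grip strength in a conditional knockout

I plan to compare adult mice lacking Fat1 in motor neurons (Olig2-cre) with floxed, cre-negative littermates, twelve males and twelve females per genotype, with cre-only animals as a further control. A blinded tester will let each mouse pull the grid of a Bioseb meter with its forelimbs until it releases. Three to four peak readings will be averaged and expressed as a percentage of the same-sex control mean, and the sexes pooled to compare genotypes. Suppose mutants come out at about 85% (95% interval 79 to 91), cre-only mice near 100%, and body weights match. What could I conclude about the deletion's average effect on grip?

The interval implies a standard error of about 3 percentage points. With 24 mice per group, that corresponds to a standard deviation of roughly 10%, which is plausible for grip testing. The deficit is about five standard errors.

Pooling could conceal a sex difference, but normalising within sex and using equal numbers makes the estimate an equally weighted average of the two proportional effects. Even deficits of 30% in one sex and zero in the other would correctly average 15%. Such a split would also be visible, since the sex difference has an uncertainty of roughly 12 points either way. Pooling therefore does not distort the average being sought.

Fatigue over successive pulls could lower the mean if mutants tire faster. However, three or four pulls amount to only seconds of effort, and the last would need to fall by roughly 30% for a steady decline to explain the deficit. That is unlikely with ordinary rests.

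The supported conclusion is that the deletion lowers forelimb grip by about 15%, plausibly 9 to 21%, averaged across sexes, and that neither Cre alone nor body weight explains it. This describes Fat1 loss in the Olig2 lineage, which includes oligodendrocytes as well as motor neurons.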